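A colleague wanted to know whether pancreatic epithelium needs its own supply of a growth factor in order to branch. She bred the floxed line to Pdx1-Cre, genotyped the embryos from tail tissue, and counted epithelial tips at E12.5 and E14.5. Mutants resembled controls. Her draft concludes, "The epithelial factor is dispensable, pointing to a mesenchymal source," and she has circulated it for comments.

The conclusion outruns the data. Tail genotypes say nothing about pancreatic deletion, and a familiar early driver can spare enough secreting cells to hide a phenotype. She should quantify the floxed exon in sorted epithelium at those stages and repeat with Ptf1a-Cre, alongside Cre-only controls. Even a later driver can uncover a defect, although findings across labs are mixed and she must test her own allele. Pending near-complete loss, the draft should read, "We detected no branching defect in Pdx1-Cre mutants at E12.5 or E14.5. Deletion may be incomplete, so an epithelial role remains possible."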